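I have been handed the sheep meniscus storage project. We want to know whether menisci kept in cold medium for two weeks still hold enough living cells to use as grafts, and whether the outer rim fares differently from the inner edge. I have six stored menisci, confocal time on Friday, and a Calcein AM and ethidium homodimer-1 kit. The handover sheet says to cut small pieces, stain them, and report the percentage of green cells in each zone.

A quick count could blame storage for deaths that never happened. In dense matrix, calcein can miss living cells, probably through poor penetration, while ethidium still marks dead ones. Healthy disc annulus can read a few percent viable instead of about 90%, even cut small. Meniscus might do the same.

So above all I need a freshly dissected meniscus, stained zone by zone. Killed tissue looks red whether calcein gets in or not. I still want some for setting exposure, so on Wednesday I will snap-freeze and thaw it twice, then hold it in PBS at 56°C for 24 hours.

If every fresh zone exceeds roughly 85%, I can stain directly. Otherwise, I will give 3–5 mm pieces 1 mg/mL Collagenase P in serum-free, high-glucose DMEM for 1 hour at 37°C before staining. Once the fresh zones pass, stored samples get identical treatment.

That recipe comes from bovine discs, so I must validate it here. I will also compare red counts in digested and undigested killed pieces, since losing dead cells would flatter the grafts.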